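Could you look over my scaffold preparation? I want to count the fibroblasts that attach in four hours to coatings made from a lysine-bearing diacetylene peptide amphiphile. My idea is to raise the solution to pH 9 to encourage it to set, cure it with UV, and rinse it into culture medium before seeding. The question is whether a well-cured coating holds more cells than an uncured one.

Test the curing pH first, because conditions that favor setting need not favor polymerization. One glutamate-bearing relative cures well at pH 7, less at 5 and barely at 9, though your lysine peptide could behave differently.

Irradiate 5 mM samples identically for 15 minutes at pH 5, 7 and 9, adding a neutral sample with any required salt. Compare absorbance gains integrated over 400–700 nm, diluting everything equally and repeating if any sample clouds. Confirm stiffening in the actual scaffold. Cure at pH 7 unless another condition clearly gains at least as much.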